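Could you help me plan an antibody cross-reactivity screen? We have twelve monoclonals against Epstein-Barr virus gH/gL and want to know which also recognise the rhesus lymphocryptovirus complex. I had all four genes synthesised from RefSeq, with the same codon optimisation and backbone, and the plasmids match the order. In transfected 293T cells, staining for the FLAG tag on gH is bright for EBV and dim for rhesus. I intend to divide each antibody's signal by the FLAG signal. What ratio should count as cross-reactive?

Fix the rhesus antigen before choosing a cutoff. Its RefSeq gH has three extra bases near codon 614, probably from an assembly error. The protein remains full length, but it loses a cysteine, gains a proline and expresses very poorly. Your plasmid check only confirmed that this sequence was copied. Dividing by FLAG cannot rescue the screen, because an antibody might fail on this protein yet bind the real one.

1. Get the independent long-read sequence from the same strain. The submission behind RefSeq does not count as a second source.
2. Align both translations with EBV gH and several relatives, and examine every disagreement, particularly around 614.
3. Reorder the version supported by the independent reads and conservation, keeping your backbone and tag.
4. Transfect old rhesus, new rhesus and EBV gH, each with its gL. Blot dilutions from equal total protein, and normalise unsaturated bands to total protein.
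5. If expression recovers, screen with the new construct and set cutoffs using binding and nonbinding controls. Otherwise, check transfection, gL and solubility.

Misfolding is a plausible but untested explanation, and some species difference may remain, so keep measuring FLAG.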